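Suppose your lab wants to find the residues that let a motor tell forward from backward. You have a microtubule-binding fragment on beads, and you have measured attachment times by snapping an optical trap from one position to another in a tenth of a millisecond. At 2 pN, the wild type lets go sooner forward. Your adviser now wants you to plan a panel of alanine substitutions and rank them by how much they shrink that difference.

The number that should catch your ear is that tenth of a millisecond. Two piconewtons in that time is nominally 20,000 pN/s. Such a jolt may change how the bond breaks, so you could spend a year mapping residues that respond to your apparatus. Replicates would just repeat the jolt.

Before ordering primers, ramp the same wild-type preparation. Leave the trap still and move the stage each way so that stiffness times speed is 5–6 pN/s. Take only attachments that start from zero force. Fit the last 200 ms before each break for the real loading rate. Multiply that by the probability density of rupture forces, divide by the fraction still attached, and you have release rate against force. Bootstrap it and lay it over your snap data, direction by direction. Include a known asymmetric motor to show that you could see a difference.

We know this problem from only one dynein fragment, so your protocols may agree. Then screen away. If the asymmetry vanishes, your ranking would describe responses to sudden loading, and you need to rethink the screen.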